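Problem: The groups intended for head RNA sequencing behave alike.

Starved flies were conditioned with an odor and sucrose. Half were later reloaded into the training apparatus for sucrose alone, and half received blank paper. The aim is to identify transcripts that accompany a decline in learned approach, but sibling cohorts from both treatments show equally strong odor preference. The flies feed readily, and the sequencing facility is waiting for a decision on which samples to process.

Hold the samples and repeat the sugar exposure in housing-type vials. Sucrose in maze tubes does not detectably weaken this memory, so these libraries could describe feeding with no accompanying memory change. Why vials work is unknown. They remain effective when training also occurs in vials, so a simple context mismatch is not responsible.

1. Keep flies before and after conditioning in 25 ml vials with 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity.
2. Line identical agar vials with dried sucrose paper, or plain paper for controls. Arabinose and ordinary food are not effective substitutes.
3. Exclude added odors and keep the vials away from odorant stocks. A novel odor protects the memory even in the correct container.
4. Three hours after conditioning, tip the flies in for five minutes. Process treatments in parallel and alternate their order between runs. Duration matters much less than the container, and two to ten minutes is acceptable.
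5. Move the flies back onto sugar-free agar, and test in the T-maze 6 or 27 hours after conditioning.
6. Subtract flies choosing the unrewarded odor from flies choosing the rewarded one, and divide by the total. Average two reciprocally trained sets per replicate, and collect at least ten replicates per condition. Verify that plain-paper controls still remember.
7. Check satiety with one group given five minutes of ordinary food and another given sucrose three hours before conditioning. Neither should score lower.
8. Submit samples once sibling cohorts show the decline. If they do not, recheck the vials and stray odors before calling the memory resistant.

Describe the samples as having reduced memory expression, since a learned neural response can persist. Support comes from a single laboratory, covers sucrose reward, and reaches about a day. Test any other collection container against housing vials before using it for exposure.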